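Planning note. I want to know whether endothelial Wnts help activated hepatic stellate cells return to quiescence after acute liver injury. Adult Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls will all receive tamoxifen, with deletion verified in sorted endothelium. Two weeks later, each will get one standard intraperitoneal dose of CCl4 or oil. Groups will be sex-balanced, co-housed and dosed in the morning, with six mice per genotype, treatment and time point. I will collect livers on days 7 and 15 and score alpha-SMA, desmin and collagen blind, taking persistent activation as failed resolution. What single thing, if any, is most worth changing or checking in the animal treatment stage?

Reading late stellate cell activation as a measure of resolution requires that both genotypes start from a comparable injury. Much of your design supports that. Both carry Cre and receive tamoxifen, the two-week interval limits tamoxifen's acute effects, and sex, housing and dosing time are balanced. The oil groups will reveal any stellate activation caused by deletion alone.

However, the deletion also changes the hepatocytes before you injure them. Wnts from central vein and nearby sinusoidal endothelium maintain beta-catenin signaling in pericentral hepatocytes, and this drives expression of CYP2E1. That is the main enzyme converting CCl4 into its damaging radical. Two weeks after efficient Wls deletion, your mutants may well have substantially less CYP2E1, so the same injected dose could produce less necrosis and less initial stellate activation.

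This would affect either result. Low alpha-SMA on days 7 and 15 could look like normal or faster resolution when there was little to resolve. Equal staining could conceal a real defect, with a smaller response persisting for longer. Greater staining in mutants would be more suggestive, but you could not size the defect. Verifying deletion does not address this, and oil controls have no injury to compare. By day 7, most necrosis from a single dose has normally cleared, so your planned samples cannot reconstruct the starting point.

The most serious risk is therefore unequal initial injury through reduced CCl4 bioactivation. Before the main experiment, treat a small cohort of both genotypes and collect at about 48 hours for necrotic area, ALT and alpha-SMA, staining the matching oil livers for CYP2E1. If injury differs, move tamoxifen to after CCl4 has been metabolized, so that both genotypes sustain the same insult and deletion develops during recovery.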